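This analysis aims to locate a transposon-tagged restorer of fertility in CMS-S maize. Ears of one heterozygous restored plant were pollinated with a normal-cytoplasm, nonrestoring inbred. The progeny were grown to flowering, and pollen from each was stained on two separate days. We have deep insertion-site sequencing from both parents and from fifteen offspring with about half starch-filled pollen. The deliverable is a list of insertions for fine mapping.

Require each candidate insertion to be present in all fifteen fertile offspring and their mother, and absent from the inbred.

Allowing absences is necessary when a restorer is transmitted through CMS-S pollen. Only restored grains function in such crosses, so new restorer mutations are strongly selected and some fertile offspring lack the original. Here the restorer came through the ear. Eggs function with or without it, and the normal-cytoplasm pollen needed no restoration. Nothing in this cross enriched for new restorers, so a fertile noncarrier should be very rare. A looser filter would mainly add irrelevant insertions.

We will first resolve any poorly covered calls by PCR, then intersect the fifteen lists and apply the parental checks. An unlinked insertion heterozygous only in the mother passes with probability (1/2)^15, or about one in 33,000. Linked insertions will pass much more readily, so we will separate the survivors by scoring pollen in recombinants from a larger family made the same way. Naming the gene will require independent alleles that also restore fertility.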